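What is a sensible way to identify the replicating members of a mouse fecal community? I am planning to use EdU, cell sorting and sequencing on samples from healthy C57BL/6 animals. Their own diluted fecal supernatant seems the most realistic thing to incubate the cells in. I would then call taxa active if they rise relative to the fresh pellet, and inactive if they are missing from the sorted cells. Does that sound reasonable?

**Best answer:** The medium needs changing first. Supernatant alone gives essentially no labeled cells. An equal-parts blend with reduced BHI gives a sortable population and labels almost as well as pure broth, though it is not established as more gut-like.

Stay anaerobic until fixation. Disperse fresh feces 1:10 in PBS with 1 mg/mL L-cysteine, clear debris at 700 × g for one minute, and pellet the cells at 6,000 × g for three minutes. Blend the saved supernatant 1:1 with reduced BHI containing hemin. Wash and resuspend the cells, dilute them 1:10 into the blend, and give them 20 µM EdU for three hours at 37°C. Fix, click, counterstain, and gate against clicked no-EdU controls.

Your interpretation also needs adjusting. Incubated samples have fewer taxa and a different composition than fresh ones, so that comparison confuses labeling with community change. Also, certain Bacteroides and Akkermansia isolates grow without labeling, so confirm that a taxon can label before interpreting its absence.

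Use the blend, and report taxa enriched over the whole incubated community as replicating in that medium.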